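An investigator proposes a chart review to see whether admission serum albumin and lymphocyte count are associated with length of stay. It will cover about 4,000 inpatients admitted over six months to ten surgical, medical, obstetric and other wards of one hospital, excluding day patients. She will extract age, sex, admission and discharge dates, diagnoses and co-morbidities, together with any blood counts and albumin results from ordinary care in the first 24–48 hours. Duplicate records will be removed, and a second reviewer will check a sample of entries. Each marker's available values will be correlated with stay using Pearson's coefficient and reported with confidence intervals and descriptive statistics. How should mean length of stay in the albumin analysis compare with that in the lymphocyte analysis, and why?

Both analyses draw on the same 4,000 admissions, so their mean stays might be expected to match. Suppose they turn out to differ substantially, although duplicates were removed and the second reviewer found every entry accurate. Those checks establish that the charts were copied correctly. They cannot see the earlier step at which a clinician decided which tests to order.

A blood count is close to routine on admission, including for childbirth and short elective operations, and usually supplies a lymphocyte count. Albumin is more often requested for suspected liver or kidney disease, malnutrition, cancer, sepsis or complex medical illness. Those patients tend to be older and to stay longer. Using each marker's available values therefore creates two different populations, with many short stays missing from the albumin group.

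The effect would be negligible if albumin were on a universal admission panel, but that is unlikely across surgical, medical and obstetric wards under ordinary care. As a rough illustration, if nearly everyone has a blood count, while 40% have albumin measured and average ten days against five for the remainder, the lymphocyte analysis averages seven days and the albumin analysis ten. A large sample only makes that difference more precise.

A few very long stays could also sway Pearson's coefficients. However, skew alone would not systematically separate the mean stays of two groups selected in the same way.

Mean stay should therefore be longer in the albumin analysis, plausibly by a day to several days, and its sample smaller, because albumin is ordered selectively for sicker patients. Its correlation will describe tested patients and cannot be compared directly with the lymphocyte correlation. The investigator should report testing rates by ward, compare stays in tested and untested patients, and repeat both correlations in those with both results, recognising that this subset still does not represent the whole hospital.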